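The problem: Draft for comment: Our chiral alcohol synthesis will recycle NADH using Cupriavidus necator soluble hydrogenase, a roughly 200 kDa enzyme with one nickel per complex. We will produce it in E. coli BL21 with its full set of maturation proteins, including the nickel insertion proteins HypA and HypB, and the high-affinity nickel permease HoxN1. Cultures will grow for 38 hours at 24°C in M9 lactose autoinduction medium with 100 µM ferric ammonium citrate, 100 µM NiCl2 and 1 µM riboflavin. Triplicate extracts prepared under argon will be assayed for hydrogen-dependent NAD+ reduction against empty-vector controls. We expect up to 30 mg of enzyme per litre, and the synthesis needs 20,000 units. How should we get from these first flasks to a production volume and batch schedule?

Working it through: Production volume follows from recovered units per litre, so the first flasks must give a representative yield. At 30 mg per litre and 200 kDa, the enzyme amounts to 0.15 µM and needs the same concentration of nickel. The medium supplies nearly 700 times that.

Cofactor shortage therefore looks unlikely. Iron is ample even at twenty atoms per complex, and E. coli makes its own flavins. BL21 is known to have poor nickel uptake and native hydrogenase activity, but the permease and maturation proteins address this. Oxygen damage is also a weak candidate, since this enzyme is known to tolerate oxygen and extraction is under argon.

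The production strain, however, differs from the empty-vector control in more than hydrogenase. It also carries an importer suited to scavenging trace nickel. A dose of 100 µM makes sense for forcing nickel into cells with poor uptake, but here HoxN1 would run saturated, outside the host's nickel regulation. Excess nickel displaces other metals from enzymes and disturbs iron metabolism. HypA and HypB are unlikely to absorb a continuing surplus, and M9 lacks the amino acids that bind nickel in rich broth. Citrate, host efflux and limited permease capacity may soften the effect, so poisoning is a substantial risk, though not a certainty. Reports on whether high nickel lowers hydrogenase activity are mixed.

The planned comparison would conceal it. Controls could grow well while induced producers stall, which would look like ordinary expression burden. Triplicates would agree, activity would exceed background, and an avoidably poor yield would set the scale of the whole campaign.

The first flasks should therefore compare 1, 10 and 100 µM NiCl2 in the full production strain, recording biomass and units per litre at 38 hours. Even 1 µM is over six times the enzyme's requirement, and one of the lower doses will probably win. Production volume is then 20,000 divided by the best yield and by fractional recovery. Purely for illustration, 1,000 units per litre at 50% recovery requires 40 litres, or four 10-litre batches on three-day cycles. Vessel bookings should wait for that nickel comparison.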